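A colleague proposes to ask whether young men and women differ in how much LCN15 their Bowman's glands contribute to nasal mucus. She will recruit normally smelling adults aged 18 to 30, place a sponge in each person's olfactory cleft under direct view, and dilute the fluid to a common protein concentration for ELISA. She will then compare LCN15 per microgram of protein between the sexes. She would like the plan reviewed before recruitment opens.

Cleft sponges are the natural choice, but their protein-rich fluid is comparatively poor in LCN15. Once diluted, it can fall beneath the standard curve and hide a difference between the sexes. Head-down lavage raises LCN15 per microgram about tenfold in this population.

Each participant should kneel, forehead to the floor, hold 1 mL of 37 °C saline in one nostril for 1 minute, then stand for collection. Samples should be snap-frozen, kept at −80 °C and assayed at 2.5 µg/mL total protein. I recommend approval with lavage replacing sponges in both groups.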